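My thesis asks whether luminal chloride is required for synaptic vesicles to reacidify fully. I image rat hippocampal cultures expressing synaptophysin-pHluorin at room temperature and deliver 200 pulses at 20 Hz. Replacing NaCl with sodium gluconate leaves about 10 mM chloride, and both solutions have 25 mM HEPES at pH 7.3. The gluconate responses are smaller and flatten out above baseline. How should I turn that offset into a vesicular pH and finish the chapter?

An offset like yours can develop when retrieved vesicles enclose plenty of buffer but little chloride. Chloride efflux is thought to support glutamate loading, which balances the charge of pumped protons. Without it, the pump stalls after a limited delivery, and buffering sets the endpoint. Holding HEPES constant misses this, so the first step matters most.

1. Test chloride, gluconate and non-buffering methanesulfonate, each at 5 and 25 mM HEPES. Do this even though gluconate's calculated buffering looks trivial. Avoid iodide, which passes through many chloride conductances.

2. Change solutions shortly before imaging to limit cytosolic changes. Label GABAergic boutons with a luminal VGAT antibody and analyse them separately, since they may behave differently.

3. Because amplitudes shrink, scale each trace from zero at baseline to one at the end of stimulation. Fit F(t) = P + (1 − P) × exp(−t/τ), leaving the plateau P free.

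4. Separate acidification from endocytosis by rapidly applying MES saline at pH 5.25 as the train ends. Image at about 5 Hz and fit the decay of the protected signal. Quench unstimulated boutons to establish background and exchange speed. Controls should have a time constant near 5 seconds.

5. If the plateau resists external acid, it is internal, although its cause remains open. Define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and calculate q = f(5.6) + P × [f(7.3) − f(5.6)]. Then pH = 7.09 − log10(1/q − 1)/1.35. For example, P = 0.10 gives about pH 6.3.

If the offset disappears in low HEPES or methanesulfonate while acidification remains slow, write that chloride accelerates acidification and that the endpoint depends on buffering. If it persists in every substituted solution, examine retrieval, free calcium and a true chloride requirement. The supporting evidence is narrow and the mechanism is inferred, so base the chapter on your own six conditions.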